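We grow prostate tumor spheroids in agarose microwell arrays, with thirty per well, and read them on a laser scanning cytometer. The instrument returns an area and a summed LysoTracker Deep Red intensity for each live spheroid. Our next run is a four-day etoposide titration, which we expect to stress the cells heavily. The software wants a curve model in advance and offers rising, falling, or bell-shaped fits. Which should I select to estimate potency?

Select the falling fit. Your scanner sums dye held in each spheroid's living outer layers, so it measures viable tissue just as a microscope would. Stress might suggest a rise or a bell, but any slight brightening of arrested cells is outweighed by their failure to multiply. Extend the dilutions well below visibly lethal doses, because the decline can come severalfold earlier.

Keep spheroids under about 450 µm and include a caspase-3/7 probe at dosing. Afterward, stain with 20 nM Deep Red and scan repeatedly to choose a fixed time near the uptake plateau, probably around eight hours. Average the spheroid totals within each well and divide by the vehicle value. Read the EC50 halfway down the decline, fitting the steps separately if growth inhibition and killing produce two.

Experience with this readout is narrow, so confirm it in your arrays by measuring ATP after scanning. Agreement within about twofold is reassuring. Measure pretreatment ATP in a spare array too, since ending below that level suggests killing.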